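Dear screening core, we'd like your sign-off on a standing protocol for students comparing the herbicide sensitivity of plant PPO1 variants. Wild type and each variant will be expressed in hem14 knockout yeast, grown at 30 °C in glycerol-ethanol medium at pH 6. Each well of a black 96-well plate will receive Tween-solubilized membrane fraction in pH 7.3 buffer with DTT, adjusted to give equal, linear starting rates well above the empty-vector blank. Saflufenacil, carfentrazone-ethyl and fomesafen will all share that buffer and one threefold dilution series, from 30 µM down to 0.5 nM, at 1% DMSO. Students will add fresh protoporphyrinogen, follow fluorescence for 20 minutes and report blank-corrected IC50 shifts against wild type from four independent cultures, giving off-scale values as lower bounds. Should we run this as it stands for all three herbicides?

Carfentrazone-ethyl is the compound I'd question first, because plants convert it to the free acid, and an assay can miss a herbicide that needs activation. The ester is itself a PPO inhibitor, though, and 20 minutes at pH 7.3 should allow little chemical hydrolysis. Yeast esterases might convert some, but nothing here suggests enough to distort a comparison between matched preparations. Saflufenacil and fomesafen are weak acids, so their uptake into cells depends on pH, but solubilized membranes present no uptake barrier and the pH 6 medium never meets the herbicides. A shared buffer is reasonable.

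Could one series miss their different potencies? It gives eleven concentrations across a 60,000-fold range, which should cover typical nanomolar sensitivity through strong resistance, and you already treat off-scale shifts as bounds. Equal rates need not mean equal enzyme, so a sluggish variant could show a somewhat inflated IC50 if binding is very tight. That would matter more for binding constants than for the operational shifts you are reporting. Protoporphyrinogen also oxidizes spontaneously, but fresh substrate, DTT, blank correction and linear rates well above background deal with that, while DMSO is constant throughout.

That leaves the cultures. Growth on glycerol and ethanol requires respiration and therefore heme, so it selects for functional PPO. This suits variants active enough to assay, but the empty-vector knockout would not be expected to grow that way unaided. Since the blank mainly measures nonenzymatic oxidation in the presence of membranes, growing it under permissive conditions should serve the purpose.

Yes, run the assay as written for all three herbicides. I'm confident in it as a comparison of variant sensitivity. Just specify in the student copy that the empty-vector strain is grown with glucose and hemin, if that isn't already your practice.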